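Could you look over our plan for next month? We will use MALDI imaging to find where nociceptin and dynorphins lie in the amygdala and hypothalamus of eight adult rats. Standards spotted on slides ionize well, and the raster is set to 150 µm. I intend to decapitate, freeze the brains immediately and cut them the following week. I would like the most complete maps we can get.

Make one change above all: heat-stabilize the brains while they are fresh. Cold leaves peptidases capable of working again when sections warm, and nociceptin can go undetected however well its standard ionizes. Heating should bring it into view and lift many other intact peptides about two- to sixfold.

1. Bring a conductive stabilizer to 95 °C before the first decapitation.
2. Place the whole brain in the holder and evacuate it for good thermal contact.
3. Begin heating within a minute of decapitation, with identical timing for every rat. Choose the fresh-tissue program that preserves structure.
4. Allow the full time the instrument sets for that thickness.
5. Freeze the brain and hold it at −80 °C until cutting.

The brains will look a little flatter and drier, with small voids, but your raster tolerates this. Test the morphology before attempting much finer images.

The size of the gain is not firmly established, so begin with a pilot that includes snap-frozen brains. In each region, divide dynorphin A(2–8) intensity by dynorphin A(1–8) intensity. Successful preservation lowers this ratio, with the parent rising as the fragment falls.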